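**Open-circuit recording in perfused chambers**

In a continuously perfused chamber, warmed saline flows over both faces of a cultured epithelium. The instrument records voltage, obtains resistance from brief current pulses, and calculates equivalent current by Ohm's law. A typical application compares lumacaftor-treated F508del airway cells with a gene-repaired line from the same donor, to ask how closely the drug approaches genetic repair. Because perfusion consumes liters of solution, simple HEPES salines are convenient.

The perfusate should contain phosphate, which simple recipes often omit. Without it, expect roughly 60% less lumacaftor-rescued airway current. The repaired line seems an ideal control, but its wild-type channels suffer no such loss, so the ratio undervalues the drug.

Supply both reservoirs with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ in place of 4.9 mM KCl. Phosphate acts only when apical sodium is present, so lower chloride with sodium gluconate. Then compare CFTRinh-172-sensitive currents. Since supporting evidence is narrow, verify the effect by perfusing matched cultures with and without phosphate.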